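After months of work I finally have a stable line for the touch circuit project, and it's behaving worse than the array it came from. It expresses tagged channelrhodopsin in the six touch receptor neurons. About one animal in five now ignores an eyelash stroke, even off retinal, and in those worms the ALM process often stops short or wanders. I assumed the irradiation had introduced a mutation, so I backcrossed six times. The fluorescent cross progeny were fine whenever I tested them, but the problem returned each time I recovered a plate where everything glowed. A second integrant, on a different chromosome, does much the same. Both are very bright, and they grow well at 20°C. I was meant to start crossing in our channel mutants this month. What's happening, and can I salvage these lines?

Most likely the transgene is toxic at double dose. Your cross progeny had one copy of the integrant, whereas plates where everything glows are homozygous. Two independent insertions doing this argues against a linked mutation, and overloading touch neurons can disrupt both outgrowth and function.

Confirm by scoring touch and ALM shape blind in heterozygous and homozygous siblings, genotyped by their progeny.

Both lines may be usable as heterozygotes: mate homozygous males to nontransgenic hermaphrodites and assay fluorescent daughters, with recessive channel mutations homozygous in both parents. Cross afresh for each experiment, since selfing regenerates homozygotes. Further backcrossing won't help.

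For the mutant series, I'd start remaking it now, as a single-copy insertion or a dimmer integrant with five to ten times less plasmid. Check homozygotes for touch, morphology and light response before crossing. Meanwhile, your original array can serve for pilots.

Either way, check ALM shape in every genotype. A mutant may be more susceptible than your control, so transgene damage could pass for a channel phenotype.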